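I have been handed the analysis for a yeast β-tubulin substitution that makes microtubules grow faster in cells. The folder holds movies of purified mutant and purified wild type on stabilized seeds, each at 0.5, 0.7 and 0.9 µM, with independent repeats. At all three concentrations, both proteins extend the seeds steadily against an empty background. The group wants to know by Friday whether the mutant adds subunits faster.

I will fit growth rate against concentration for each protein as v = kC − b, using the movies I already have. The slope k reflects the apparent on-rate, so the comparison of slopes answers the question.

Does the fast growth in cells call for anything more? A mutant that favors assembly can assemble in solution at ordinary concentrations and give measurable seeded growth only at levels too low for wild type. In that case I would dilute the pure mutant well below the wild-type range and compare slopes across the separate ranges. If nothing worked, I would compare a 1:1 blend with wild type at matched totals, keeping the wild-type half too dilute to grow alone.

But this mutant extends seeds at every wild-type concentration, and the background is empty. It is already within its usable range, so neither extra step is needed.

I will trace the kymographs, fit each repeat, and report slopes and matched-concentration rates with their uncertainties. If the proteins look alike, I will say so, since fast growth in cells need not carry over to purified tubulin.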